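Dear colleague,

Seeing two stretches of sequence from one DNA clone, a hasty reader assumes a single insert with a gap. Yet the clone may hold two unrelated inserts between two copies of the vector. Short-read assembly merges those identical copies, and genes from different organisms appear to be neighbours.

Someone sizing purified gene delivery particles can be fooled too. They gather in plain buffer, probably through their surface sugars, and light scattering presents each gathering as one oversized particle. Both methods report a single thing wherever they fail to resolve several. That brings me to your proposal.

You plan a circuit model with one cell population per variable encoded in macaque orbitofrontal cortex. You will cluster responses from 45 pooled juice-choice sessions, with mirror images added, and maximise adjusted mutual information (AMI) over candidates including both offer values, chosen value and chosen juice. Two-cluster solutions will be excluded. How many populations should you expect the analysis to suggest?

Your clusters are the apparent single objects, and the variables are their possible constituents. Correlated values resemble one another, rather as the vector copies do, and varying preferences probably wash out the remaining distinctions. Expect too few populations, and a model that gives one of them the work of several.

The analogy can't supply a number. As a particular fact about these recordings, expect about two variables from the AMI peak where regression supports four, though the evidence is slim.

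Please treat that peak as conservative, and decide the model's size on other grounds. Add variables by regression for as long as each accounts for at least 5% more of the responses. Then consult AMI for the best subset of that size, and check which members recur across pools before you build populations around them.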